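Read hastily, a drug response that vanishes in the BRAF mutant R509H proves that this kinase must form pairs to respond. The mutation does damage the pairing surface. But it also loosens the binding of certain inhibitors, so the response may fade partly because less drug is bound.

The yeast complex that recognises replication origins sets a similar trap. Its Orc4-R267A mutant is chosen because it cannot split ATP, yet under stringent conditions it also grips DNA poorly. In both cases, one alteration causes two losses, and the intended loss gets all the blame.

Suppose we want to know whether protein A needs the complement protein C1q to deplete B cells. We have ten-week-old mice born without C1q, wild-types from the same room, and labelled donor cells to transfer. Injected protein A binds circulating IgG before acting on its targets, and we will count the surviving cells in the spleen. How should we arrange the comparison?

Here too, a single alteration is being trusted to change a single thing. Anything else that it disturbs along the route to the readout will be counted as the missing function's work.

The C1q deletion corresponds to the two point mutations, and forming complexes with IgG corresponds to binding drug or DNA: the earlier step that everyone assumes is intact. A lifetime without C1q probably alters the antibody pool, and poorer complexes would make complement look more important than it is. Unlike a damaged binding site, however, this ingredient can be supplied from outside.

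Give both genotypes the same IgG before crediting C1q with any difference. Matching their total IgG is insufficient, because subclasses range from fully effective to apparently inactive. Inject 1 mg of polyclonal human IgG from one batch intraperitoneally, including in vehicle controls. Transfer cells 24 hours later, challenge after another four hours, and harvest at 72 hours. Run unsupplemented groups alongside, and calculate depletion against each group's own vehicle control. Expect the gap between genotypes to close, meaning that C1q is not required when suitable IgG is available.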